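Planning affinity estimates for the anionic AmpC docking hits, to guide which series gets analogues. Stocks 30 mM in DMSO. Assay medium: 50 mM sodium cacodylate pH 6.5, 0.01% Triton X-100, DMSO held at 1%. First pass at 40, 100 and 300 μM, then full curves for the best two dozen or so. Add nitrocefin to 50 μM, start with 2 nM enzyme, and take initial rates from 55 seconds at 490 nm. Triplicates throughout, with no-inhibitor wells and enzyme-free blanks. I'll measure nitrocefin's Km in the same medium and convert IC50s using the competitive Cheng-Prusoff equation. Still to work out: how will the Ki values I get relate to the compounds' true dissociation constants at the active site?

A reversible active-site inhibitor competes with nitrocefin for free enzyme, so its IC50 exceeds its dissociation constant by a factor of 1 + [S]/Km. Cheng-Prusoff removes that factor, provided that binding equilibrates quickly and the enzyme does not deplete the inhibitor. Micromolar noncovalent ligands normally equilibrate well within the read time, and 2 nM enzyme binds a negligible share of them.

With docking hits at up to 300 μM, I have to consider colloidal aggregates, which readily inhibit AmpC and would give an IC50 unrelated to active-site affinity. To mislead me, though, they would have to keep sequestering enzyme in 0.01% Triton X-100, which is in every well and generally suppresses this kind of inhibition. The compounds' negative charge also favours their staying dissolved. An occasional detergent-resistant compound at the top concentration is unlikely to determine the ranking of whole series built on the most potent hits.

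**The Ki values should therefore be good estimates of the active-site dissociation constants in this medium**, within roughly twofold for well-defined curves. Measuring Km in the same buffer, detergent and DMSO makes the correction appropriate, and any error in it shifts all the values together without changing their order.

I'll calculate Ki = IC50/(1 + 50 μM/Km), treat differences under about twofold as ties, and order analogues for the series whose members consistently bind several times more tightly than the rest.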